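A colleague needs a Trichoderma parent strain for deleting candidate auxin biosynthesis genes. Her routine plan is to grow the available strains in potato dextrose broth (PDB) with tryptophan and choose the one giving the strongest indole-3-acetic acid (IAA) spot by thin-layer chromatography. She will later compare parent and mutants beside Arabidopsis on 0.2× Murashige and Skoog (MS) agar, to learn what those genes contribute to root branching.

Screen the candidates in liquid 0.2× MS as well as PDB before choosing. The strongest broth producer may be a poor parent for this purpose. Some strains, with examples in both T. virens and T. atroviride, give IAA in PDB but none detectable in MS despite added tryptophan, and still stimulate lateral roots on MS agar. Deleting genes in such a strain could remove a product that was already undetectable in the plant medium.

Run each medium with and without 10 mM tryptophan, and verify recovery of IAA spiked into MS. Score spot colour and tryptophan dependence along with position, since an off-colour spot in unfed cultures is probably something else. Check the extracts with DR5::GUS auxin reporter seedlings. Keep the PDB arm, which identifies producers that MS would miss.

Test the root response too, because active MS extracts do not always come with altered root architecture. Then analyse the finalists' co-cultures by mass spectrometry, beside plant-only plates. Choose a parent that both branches roots and raises measured IAA on the plates she will use.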